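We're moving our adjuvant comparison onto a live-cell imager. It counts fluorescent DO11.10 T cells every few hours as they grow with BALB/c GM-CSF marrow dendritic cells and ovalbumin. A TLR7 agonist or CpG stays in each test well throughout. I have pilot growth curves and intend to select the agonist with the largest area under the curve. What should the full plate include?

Block nitric oxide and PGE2 production together from plating, using 40 μM L-NMMA plus 10 μM indomethacin, beside single-drug and solvent wells. Your agonists induce both suppressors, so L-NMMA alone will hardly lift the curves. Normalise each area to antigen alone with matching drugs.

The tallest rescued curve may still mislead you. Assay nitrite and PGE2 in the solvent wells, where lower levels and gentler suppression may signal the better adjuvant. Support for this is limited, so let expansion in mice at about day eleven decide.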